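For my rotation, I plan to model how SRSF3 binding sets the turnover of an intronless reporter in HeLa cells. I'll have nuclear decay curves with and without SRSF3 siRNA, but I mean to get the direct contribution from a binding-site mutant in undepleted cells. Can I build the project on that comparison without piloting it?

No, because the mutant comparison has not been shown to isolate that contribution. Consider what produces each curve.

In a simple first-order model, nuclear RNA disappears at rate k = d + m + e. Here d is decay directed by bound SRSF3, m is other nuclear decay, and e is export.

Knockdown gives Δk = Δd + Δm + Δe. In HeLa cells it also lowers RBM7, ZCCHC8 and MTR4, which form the exosome adaptor NEXT. You therefore cannot set Δm to zero, even for an RNA that SRSF3 binds. It follows that your knockdown western needs all three proteins, and that a fall leaves both direct and indirect routes open.

The mutant avoids depleting NEXT, but its Δk equals Δd only if the other terms hold steady. SRSF3 supports export of some intronless mRNAs, so e needs watching too.

Make the mutant your first pilot. Confirm reduced SRSF3 binding, then follow mutant and wild-type decay in both nucleus and cytoplasm. Build the model around direct targeting if the mutant is stabilized in a way that altered export does not explain.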